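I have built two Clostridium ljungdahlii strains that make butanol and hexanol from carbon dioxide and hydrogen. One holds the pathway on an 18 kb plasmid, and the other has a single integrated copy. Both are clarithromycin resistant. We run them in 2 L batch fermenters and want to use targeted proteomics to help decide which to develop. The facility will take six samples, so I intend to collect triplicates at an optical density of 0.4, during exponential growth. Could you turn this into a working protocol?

Move the harvest to the start of stationary phase. Your strains could have similar enzyme levels at 0.4 and differ substantially later, since plasmid expression can drop even with clarithromycin present. An early harvest could then flatter the poorer producer.

1. Follow density, pH and alcohols in a pilot of each strain. Use the fermenters, because bottles plateau at different densities.
2. Run triplicates with identical clarithromycin exposure and pH control, as both can shift the comparison. Keep gas available throughout.
3. As each culture levels off, and before its density falls, chill 15–50 mL. Centrifuge at 4,000 × g for 10 minutes at 4 °C, store pellets at −80 °C, and retain supernatants.
4. Measure enzymes against peptide standards as nanograms per microgram of soluble protein, totaled by operon and pathway. Add a native carbon-fixation enzyme as a benchmark, without assuming it is constant.
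5. Where expression is low, test for plasmid loss or deletions.

This timing rests on limited, correlative evidence. Compare your ranking with final alcohol titers, and follow the titers if they differ.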